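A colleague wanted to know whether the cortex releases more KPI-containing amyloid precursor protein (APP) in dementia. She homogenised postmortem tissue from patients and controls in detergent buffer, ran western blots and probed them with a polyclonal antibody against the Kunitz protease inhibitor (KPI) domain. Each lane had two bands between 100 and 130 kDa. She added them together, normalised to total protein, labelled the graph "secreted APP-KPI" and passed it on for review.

Both the sum and the label need changing. In human cortex, anti-KPI can detect a band near 100 kDa that antibodies to the secreted fragments sAPPα and sAPPβ do not recognise. It may be immature APP or the relative APLP2, and including it inflates the values. The evidence is limited, so she should co-probe her own extracts and quantify only the upper KPI band, where it overlaps the upper sAPPα band. Because detergent extracts retain full-length APP, her label should read "APP-KPI immunoreactivity". Claiming secretion requires the cleavage-specific antibodies.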